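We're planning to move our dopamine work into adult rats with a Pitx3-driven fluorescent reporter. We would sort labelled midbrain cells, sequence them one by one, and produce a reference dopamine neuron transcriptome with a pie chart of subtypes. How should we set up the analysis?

Best answer: Pitx3 reporters can label cells that lack dopamine markers. In adult Pitx3-eGFP mice, transporter-low cells can exceed half of those sequenced after papain treatment and sorting, compared with roughly a tenth estimated in tissue. About half of these sorted transporter-low cells have no detectable Th.

The extent in rats isn't established, so look for the same problem without borrowing those numbers as corrections. Label your clusters by Slc6a3, Nxph4, Gad2 and Th, and admit only Th-expressing ones to the reference. Draw the pie chart from marker counts in sections of same-age rats.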